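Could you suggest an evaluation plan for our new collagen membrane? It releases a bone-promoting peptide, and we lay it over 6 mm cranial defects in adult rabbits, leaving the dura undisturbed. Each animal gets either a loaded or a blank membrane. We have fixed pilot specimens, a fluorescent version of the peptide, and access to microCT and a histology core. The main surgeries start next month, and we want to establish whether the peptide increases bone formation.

The usual first move is to draw a cylinder around the defect and compare microCT bone volumes. That combines old skull with new bone from the outer surface, the advancing edge and the dural surface, although your peptide may reach only some of these.

The overall fractional change is the sum of each compartment's share times its own fractional change. If the exposed tissue normally supplies a fifth of the new bone, a 50% gain there adds 10% overall. If old bone makes up 70% of the measured volume, you see just 3%. Shrinking the cylinder to the hole discards surface bone directly beneath your membrane.

I would proceed as follows.

1. Apply the fluorescent peptide to injured rabbits at the intended dose, and map its spread during the release period.
2. Commit in advance to new bone area in the exposed compartments as your primary endpoint. This choice matters most. Any poorly exposed compartment becomes an internal comparison.
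3. Use the pilot specimens to estimate each compartment's share and choose a harvest before closure. Dural bone is around three fifths of repair in small mouse defects, but rabbits may differ.
4. Harvest without stripping either surface. Scan, decalcify, cut sagittally through the center and stain with hematoxylin and eosin.
5. Fix one flanking length for all animals. Start at 0.5 mm and extend it if pilot bone spreads farther.
6. Distinguish new from old bone by the cement line, staining and collagen orientation, since density thresholds separate them poorly. Outline new bone over the outer cortex, past the cut edge and under the inner cortex.
7. Average each area per rabbit, then compare loaded with blank membranes within each compartment.
8. Confirm that gains match peptide exposure, and report total new bone and microCT as supporting outcomes.

If the peptide acts throughout the wound, microCT may suffice for later experiments.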